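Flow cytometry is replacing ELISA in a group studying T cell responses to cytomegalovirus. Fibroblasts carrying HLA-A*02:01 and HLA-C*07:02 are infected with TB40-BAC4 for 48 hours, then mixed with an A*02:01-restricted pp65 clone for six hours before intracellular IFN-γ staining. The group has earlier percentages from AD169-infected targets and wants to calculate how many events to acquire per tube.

The events needed depend on the responding fraction, and a T cell responds only when its target displays enough peptide. Display reflects complexes loaded before evasion begins, plus later loading, minus decay.

AD169's exceptional pp65 supply probably makes the first term large. With a smaller supply, US11 alone appears able to hold the total below threshold at 48 hours. TB40-BAC4 can therefore give background despite missing US2, US3 and US6, even on IFN-γ-pretreated targets. Neither a new instrument nor more events will supply missing peptide, so AD169 percentages cannot size this experiment.

First measure the percentage of positive cells against infected, uninfected and peptide-loaded targets, and compute (infected − uninfected) / (peptide-loaded − uninfected). Test the same infected cells with a C*07:02-restricted IE-1 clone, since that allotype largely resists US11. If it responds and peptide works, a pp65 ratio near zero indicates poor presentation.

The evidence is narrow and other groups' findings vary. Engineered T cells present from infection can respond, for example. Pilot addition time, multiplicity and effectors separately, then set event counts.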